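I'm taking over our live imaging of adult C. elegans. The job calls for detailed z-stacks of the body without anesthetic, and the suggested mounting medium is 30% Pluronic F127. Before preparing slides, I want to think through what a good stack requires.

A stack is assembled from slices taken at different moments, so movement becomes misalignment. Set gel still lets adults crawl some 100 µm in five seconds, and 40 µm spacers leave around 25 µm. Pressing the coverslip onto 30 µm beads in cold F127, then letting it set, gets mid-body and tail motion down to 1–2 µm, with the nose still wagging. Since labs' findings disagree, I'll briefly film flattened and unflattened worms and judge movement per stack against my finest feature. I'm going with gel, 30 µm beads and ten-minute sessions.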